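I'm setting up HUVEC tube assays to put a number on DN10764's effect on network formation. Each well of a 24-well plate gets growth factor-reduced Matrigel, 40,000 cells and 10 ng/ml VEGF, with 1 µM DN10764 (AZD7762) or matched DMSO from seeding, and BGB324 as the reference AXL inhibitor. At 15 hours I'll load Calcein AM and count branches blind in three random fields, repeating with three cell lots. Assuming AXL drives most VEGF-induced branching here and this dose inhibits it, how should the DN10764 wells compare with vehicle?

HUVECs on Matrigel build networks over 15 hours mainly by moving, elongating and joining, so inhibiting a pathway that drives branching from the time of seeding should show up within your window.

One concern is that AZD7762 is also a potent CHK1/CHK2 inhibitor, and 1 µM will engage those kinases. Reduced division should matter little, since these cells proliferate little on Matrigel over that period. Substantial cell death could exaggerate the loss of branches, but it would push in the same direction as AXL inhibition, and is unlikely to dominate such a short assay. Calcein will show whether unconnected cells remain alive, and adding a dead-cell stain would make that check firmer.

The other consideration is that HUVECs form some network on growth factor-reduced Matrigel even without added VEGF. Any AXL-independent part of that background will remain and reduce the percentage inhibition. It would hide the effect only if VEGF added very little, so include wells without VEGF to measure the available range.

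On your assumptions, the DN10764 wells should have clearly fewer branches than vehicle, with shorter, broken cords and more isolated cells or clumps. Counts should fall towards the level without VEGF, and BGB324 should shift them the same way. Report branches as a percentage of matched vehicle for each cell lot. The exact percentage has to come from the experiment, and it will describe the compound's overall effect on network formation.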